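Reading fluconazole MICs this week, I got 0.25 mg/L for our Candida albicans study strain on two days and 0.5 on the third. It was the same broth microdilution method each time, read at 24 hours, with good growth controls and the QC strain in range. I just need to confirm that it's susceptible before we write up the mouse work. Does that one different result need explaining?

No, it doesn't need explaining, and the strain is susceptible. A single twofold dilution is within the normal variation of broth microdilution, and all three results are well below the susceptible breakpoint for C. albicans, which is 2 mg/L or less under both CLSI and EUCAST. With good growth controls and the QC strain in range, there's no reason to repeat it.

For the paper, name the standard you followed and write something like, "The strain was susceptible to fluconazole, with a modal MIC of 0.25 mg/L (range 0.25 to 0.5 mg/L in three independent broth microdilution tests read at 24 hours)." If you calculate AUC/MIC for the mouse work, use 0.25 mg/L.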